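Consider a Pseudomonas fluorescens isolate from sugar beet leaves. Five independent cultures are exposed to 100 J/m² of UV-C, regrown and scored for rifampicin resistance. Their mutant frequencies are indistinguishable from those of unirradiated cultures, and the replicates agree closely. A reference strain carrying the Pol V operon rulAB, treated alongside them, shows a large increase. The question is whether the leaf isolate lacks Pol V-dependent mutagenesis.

These data cannot settle the question. A mutant is counted only if it lives, and a sensitive isolate may be nearly wiped out yet look fully grown by morning. Replicates all share that bias, while the reference may simply tolerate more UV. Carrying rulAB, even in several copies, does not guarantee such tolerance.

The essential remedy is to reduce the exposure. Distribute each mid-exponential culture across 0, 2, 5, 10, 20 and 100 J/m², matching medium, density and depth. Determine survival from those suspensions at once. Following overnight growth in darkness, calculate resistant cells per viable cell, then divide the median at each dose by the median at zero. Add smaller doses if the lowest gives the greatest induction or remains very lethal. The range is based on few strains and may need adjusting.

Until then, record "inconclusive; lower doses not tested". If induction appears, compare it with controls with and without Pol V at matching doses. A rise of a few fold can occur without that enzyme, so assigning the response to it requires genetic evidence, ideally deletion and complementation.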